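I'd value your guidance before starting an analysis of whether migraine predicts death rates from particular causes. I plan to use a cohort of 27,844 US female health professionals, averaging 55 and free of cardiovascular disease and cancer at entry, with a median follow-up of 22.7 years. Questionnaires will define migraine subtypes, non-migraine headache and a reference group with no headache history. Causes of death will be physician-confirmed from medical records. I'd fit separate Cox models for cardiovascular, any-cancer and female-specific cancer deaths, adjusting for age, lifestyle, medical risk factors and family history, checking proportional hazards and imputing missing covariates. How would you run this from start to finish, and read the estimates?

I'd run it as planned and read the estimates as cause-specific hazard ratios. Fix the headache groups, outcomes and covariates first. Impute missing covariates with outcome information included, then follow each woman from entry to death or last contact, censoring deaths from other causes when they occur. Fit age-adjusted and fully adjusted models against the no-headache group, check Schoenfeld residuals, and report death counts and confidence intervals.

Do competing deaths undermine that? They would if you converted one model's survival curve into the probability of dying from that cause, which would overstate it. But you're asking about death rates among women still alive, and removing women when they die of something else is exactly how those rates are estimated. You don't need a Fine–Gray model for this question.

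So a cardiovascular hazard ratio of 1.2 would mean a 20% higher cardiovascular death rate among surviving women with migraine than among comparable headache-free women. Expect wider intervals for subtypes and female-specific cancers, where deaths will be fewer.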